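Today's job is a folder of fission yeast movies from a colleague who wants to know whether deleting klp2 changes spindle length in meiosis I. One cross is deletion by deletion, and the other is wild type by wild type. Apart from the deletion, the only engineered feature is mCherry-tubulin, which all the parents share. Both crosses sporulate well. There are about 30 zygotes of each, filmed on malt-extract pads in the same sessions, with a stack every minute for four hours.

Is my wild type a fair reference? I would doubt it if it carried a fluorescent motor. Such fusions can support healthy growth and spore formation while being partly inactive in meiosis I, and I could end up comparing a weak mutant with a null. I would then need to check it against untagged cells across media, divisions and phases.

Here, though, the fluorescence comes from tubulin alone. The reference has native Klp2, and the marker is the same on both sides. There is no motor fusion to validate, so the ordinary two-genotype comparison will answer the question.

1. I will mask the genotypes and identify the zygotes whose first division begins during the recording. Spindles that stall or collapse stay in the data, and I will flag any cut off by the end of a movie.
2. I will measure pole-to-pole distance in every frame through to breakdown.
3. I will mark assembly, the metaphase plateau and anaphase elongation by the same rules for every trace. Mean plateau length will be my main outcome, with phase durations, elongation speed and final length as secondary ones.
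4. I will look through the images for collapse, protrusions and late bipolarity, since distance alone does not describe shape.
5. I will unmask the files and report the differences with confidence intervals, using one value per zygote for each outcome and allowing for imaging session.

Thirty zygotes per cross should reveal a large change in length. They will say little about rare failures, because a defect I never see could still occur in roughly 3/30, or a tenth, of divisions.

No additional strains or media are needed. I can start tracing this afternoon and report any difference as the effect of deleting klp2 in this marker background.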